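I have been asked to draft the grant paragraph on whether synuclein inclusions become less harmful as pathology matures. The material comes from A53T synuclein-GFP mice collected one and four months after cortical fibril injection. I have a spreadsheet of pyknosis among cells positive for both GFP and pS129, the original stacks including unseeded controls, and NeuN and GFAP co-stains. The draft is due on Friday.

Before I argue anything about toxicity, I need to know who was counted. Demanding pS129 excludes a minority of inclusions that often lie beside pyknotic nuclei. I can't assume how much death that hides, so I'll rebuild the list from bright, compact or flame-shaped GFP above control thresholds, adding pyknosis, pS129 and cell identity afterwards.

Then I'll compare per-mouse pyknotic fractions within each cell type. Neurons with inclusions die quickly, while astrocytes linger and could hold most inclusions by month four. A falling pooled fraction might simply mean that survivors have accumulated.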